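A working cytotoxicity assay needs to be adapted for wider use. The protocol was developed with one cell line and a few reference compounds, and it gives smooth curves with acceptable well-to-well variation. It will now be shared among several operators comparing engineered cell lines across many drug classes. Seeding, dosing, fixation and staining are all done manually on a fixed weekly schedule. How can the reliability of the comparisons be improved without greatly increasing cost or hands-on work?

The biggest gain comes from having each operator run engineered lines alongside their matched control, using the same drug dilutions. Compare IC50 ratios within runs across three separate weeks, so most operator and day effects cancel.

Next, account for growth differences, which can masquerade as resistance. Establish a seeding density for each line that stays subconfluent, and fix one extra plate at dosing to calculate growth-rate-corrected (GR) values. Aim for at least two doublings, and pilot each drug class, since slow-acting compounds may need longer. With drugs like carboplatin, even smooth curves can hide resistance, probably because doomed cells still stain. If their curves overlap at 72 hours, run a 120-hour plate before calling sensitivity unchanged. Report every ratio with its exposure time.

Share one short protocol, drug aliquots, mycoplasma-tested cell stocks and an analysis template. Include a reference drug every run, with agreed limits such as vehicle CV below 15% and IC50 within twofold of normal. Before rollout, have everyone run an identical plate to expose differences in seeding and washing.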